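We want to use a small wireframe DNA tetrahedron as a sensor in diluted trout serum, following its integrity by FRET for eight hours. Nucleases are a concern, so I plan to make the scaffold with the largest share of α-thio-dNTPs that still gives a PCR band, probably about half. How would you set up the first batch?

Start by replacing 20% of each dNTP. Small wireframe scaffolds made with 35% or more can fold worse and survive less well while PCR still works. That is known for a bipyramid in diluted mouse serum, so treat it as a risk for your tetrahedron in trout serum, where the best level may differ.

Compare 0%, 20% and 35% for folding by gel, then for eight-hour survival in your serum and matched nuclease-free buffer. Keep the unmodified scaffold if it lasts long enough. Otherwise use 20%, going higher only if those particles both fold well and last longer.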